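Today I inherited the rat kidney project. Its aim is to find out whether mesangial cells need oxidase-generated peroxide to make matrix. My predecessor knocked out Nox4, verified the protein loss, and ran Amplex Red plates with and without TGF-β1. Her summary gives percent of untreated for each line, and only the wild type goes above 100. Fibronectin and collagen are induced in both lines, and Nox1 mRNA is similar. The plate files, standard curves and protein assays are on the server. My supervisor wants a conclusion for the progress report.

I cannot conclude anything about peroxide dependence from those percentages. Each line was defined as 100 at rest, which erases any difference between their baselines. A Nox4 knockout can stop responding to TGF-β1 while making more H₂O₂ all the time. Nox1 can sustain this without any rise in its own expression, accompanied by more of the shared partner p22phox.

The most valuable step is to reopen the plate files. I will convert fluorescence to amounts of H₂O₂, divide by mg protein × hours, and put all four rates on one axis. If the knockout is low and flat, depletion worked. If it is high and flat, I have another source to find.

In that case, I will profile the other Nox and Duox isoforms with Cyba, Noxo1, Noxa1, Rac1 and the Nox2 partners, then blot whatever changes. Any detectable isoform stays on my shortlist, however steady its transcript.

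A quick screen comes next. I will treat the knockout with about 2.5 µM diphenyleneiodonium and measure peroxide at 24 hours and matrix markers at 48 hours. Since it also hits other flavoproteins, I need a viability check and genetic confirmation.

That confirmation will be siRNA against the candidate in the knockout, which must lower both peroxide and matrix induction. Transient silencing is the safer start, as a stable double knockout may not be obtainable. Finally, I will knock down each isoform alone and both together in unedited cells and a second line, to exclude a mere adaptation to editing.

This picture comes from limited stellate cell work, results elsewhere are mixed, and p22phox is not a proven cause. I have to test it in mesangial cells. The report will say that Nox4 loss alone did not block matrix induction. I will claim redundancy only if the tests agree, and consider independence only if induction persists with output demonstrably suppressed.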